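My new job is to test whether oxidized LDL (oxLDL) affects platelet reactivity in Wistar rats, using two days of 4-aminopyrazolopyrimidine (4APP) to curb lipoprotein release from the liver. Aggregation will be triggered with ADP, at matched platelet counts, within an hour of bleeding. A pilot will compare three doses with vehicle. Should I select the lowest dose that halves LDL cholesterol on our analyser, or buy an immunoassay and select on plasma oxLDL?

The obvious worry is that the drug might alter platelet numbers, but matching the counts takes care of that. I am less comfortable that the first option tunes the dose to the abundance of a material when I care about a chemically altered form of it. The amount of that form is a product: how much material there is, times how heavily it is altered. An intervention in a whole animal can move both terms, and if they move oppositely, the product may go nowhere.

The analyser would give me LDL abundance and nothing about oxidation. I could therefore pick a dose that leaves the platelets seeing as much oxLDL as ever, and take normal aggregation to mean that they ignore it. In wild-type mice, two days at about 20 mg/kg can halve LDL yet nearly double its oxidation per unit, implying no real depletion. That offset is unexplained, and I can't assume that rats share it or escape it.

So I'll buy the immunoassay, since a cholesterol target cannot tell me that oxLDL has fallen. Blood will go straight into EDTA and antioxidants. At each dose I'll test equal plasma volumes with E06, an antibody to oxidized phospholipids, and with an antibody to the LDL protein apoB, including native and oxidized LDL standards. I'll take the lowest tolerated dose that reduces oxLDL per mL by more than assay error and vehicle scatter can explain. If no dose qualifies, I'll add a way of restraining oxidation, with its own control group, and repeat the pilot.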